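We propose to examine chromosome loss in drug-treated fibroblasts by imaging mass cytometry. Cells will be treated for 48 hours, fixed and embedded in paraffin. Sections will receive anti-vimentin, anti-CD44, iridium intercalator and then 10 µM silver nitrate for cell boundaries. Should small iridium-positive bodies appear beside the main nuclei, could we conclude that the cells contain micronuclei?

Review: The claim depends on identifying small objects by one stain after a second has been laid over it. Stains can precipitate together, however distinct their signals, and the resulting particles register as whatever either stain was meant to reveal.

An iridium-bearing particle beside a nucleus would meet your definition of a micronucleus. You could therefore report chromosome loss where there is none, and the conclusion would not be secure.

Silver nitrate, even at 10 µM, can produce flakes of both metals on iridium-stained sections, for reasons not yet established. These contaminate the nuclear image whether or not you analyse silver. Please remove the silver step. Take boundaries from the vimentin and CD44 channels, scaled from zero to one and averaged if both stain well, and add a tagged histone H3 antibody to confirm that candidate bodies contain chromatin.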